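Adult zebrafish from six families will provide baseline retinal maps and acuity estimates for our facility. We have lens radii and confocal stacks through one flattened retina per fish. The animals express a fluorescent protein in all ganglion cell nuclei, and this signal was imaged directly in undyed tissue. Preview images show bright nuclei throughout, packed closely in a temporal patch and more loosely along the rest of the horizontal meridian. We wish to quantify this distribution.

The analysis will use the images as collected. Low counts along the meridian can mislead when a dye such as cresyl violet has to reach cells beneath clinging vitreous. Our label is made inside the cells, so its presence does not depend on dye penetration. Bright, loosely packed nuclei can be read as low density, and replacement preparations are unnecessary.

1. We will trace the boundary of each retina and place roughly 200 evenly spaced counting frames within it, starting from a random position. Each nucleus will be counted once through the depth of the ganglion cell layer, using fixed inclusion and exclusion edges.

2. We will express the counts as cells/mm² and calculate the coefficient of error, aiming for less than 0.1. Further frames will be added where that precision is not reached.

3. We will survey the densest region again with the grid size halved, because the first grid could straddle a small summit. The resulting peak density will be called D.

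4. We will identify ganglion cells by their fluorescence. Should any displaced amacrine cells also be labelled and prove inseparable, they will stay in the totals and the report will say so. No blanket percentage will be deducted.

5. We will obtain each eye's focal length from f = 2.55 × lens radius, in millimetres. We will then compute a = arctan(1/f) in degrees and report √D/(2a) as acuity in cycles/degree.

6. We will align the maps by their dorsal and temporal margins and describe the features that recur among fish. A temporal area without a continuous streak will be reported as such if the counts support it.

7. We will set the findings beside cone distributions and values for related fish, taking body size into account. Any behavioural thresholds will be listed separately, with the expectation that the acuities they give will fall below the anatomical figures.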